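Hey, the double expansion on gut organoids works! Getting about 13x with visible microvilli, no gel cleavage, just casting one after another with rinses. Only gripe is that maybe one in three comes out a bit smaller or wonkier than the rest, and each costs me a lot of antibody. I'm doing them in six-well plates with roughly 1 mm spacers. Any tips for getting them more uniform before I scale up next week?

Nice, 13x with microvilli means the chemistry is basically working. My bet for the odd ones is uneven polymerization or monomer exchange, so I'd tighten up the handling in this order:

1. Keep oxygen out. Wells leave a lot of air around the gel, so cast between two pieces of glass without bubbles, in a sealed humid box at 37 °C, ideally flushed with nitrogen. Trim off the soft rim afterwards.
2. Go thinner if the organoids fit. A 0.5 mm spacer cuts diffusion time about fourfold. Otherwise, trim the expanded gel before re-embedding, and give it three 20 to 30 minute monomer exchanges, cold and rocking.
3. Remove Matrigel consistently with cold recovery solution before fixing, and choose similarly sized organoids.
4. Use one monomer batch and fresh APS, and cast only a few at a time so the last doesn't start setting during its soak.

The biggest saving is to screen before adding antibody. If you stain after expansion, photograph each gel, check it with DAPI or a cheap NHS dye on an offcut, and reject any that are warped or more than 10% undersized. Then stain just the trimmed organoid piece in a small tube.

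This week, run six without antibody alongside a few blank gels. Wonky blanks point to casting, whereas distortion only around organoids points to Matrigel or incomplete denaturation, in which case denature longer.

If unevenness persists, leftover vinyl groups from bis may be bonding each gel to the next. Between castings, try consuming them with 0.2% each of APS and TEMED in monomer-free water for 2.5 hours at 37 °C, then wash twice for 30 minutes. The gain is uncertain, so compare with untreated gels and check that any existing labels survive.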